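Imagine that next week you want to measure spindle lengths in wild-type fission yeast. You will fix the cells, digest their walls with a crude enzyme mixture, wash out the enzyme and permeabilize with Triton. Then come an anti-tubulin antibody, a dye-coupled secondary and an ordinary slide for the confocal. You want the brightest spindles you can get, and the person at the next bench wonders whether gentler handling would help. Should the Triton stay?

Now, there is a time to drop detergent. When you expand yeast and rely on a fluorescent protein's own light, Triton before Lallzyme wall digestion can cost signal, about a third for one mScarlet-I fusion. Perhaps it gives the enzyme an easier route to the tag.

But where does our light come from? This tubulin is untagged, so we have no fluorescent protein to preserve. The dye arrives on antibodies, after the enzyme has gone, and those antibodies need a way into the cell. Keep the Triton and stain as usual.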